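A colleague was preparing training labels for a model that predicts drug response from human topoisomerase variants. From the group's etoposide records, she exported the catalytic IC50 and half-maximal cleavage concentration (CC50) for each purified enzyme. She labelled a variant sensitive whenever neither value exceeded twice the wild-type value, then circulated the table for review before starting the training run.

These labels could teach the model that resistant variants are sensitive. An enzyme whose maximal cleavage has collapsed can retain its IC50 and even show a lower CC50, since that midpoint refers to its own plateau. She should reopen the gels and, for matched, active preparations, subtract drug-free cleavage from saturated cleavage, both as percentages of input DNA. She should then divide each variant's difference by wild type's. A sensitive label requires preserved height and potency, while marked loss supports resistance. Normal-looking entries without recoverable plateaus should stay undetermined and out of training.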